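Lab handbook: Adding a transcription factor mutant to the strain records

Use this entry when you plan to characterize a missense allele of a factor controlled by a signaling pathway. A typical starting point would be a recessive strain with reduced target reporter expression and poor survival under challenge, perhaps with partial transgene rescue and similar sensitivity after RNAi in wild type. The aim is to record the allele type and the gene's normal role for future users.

Leave the allele type blank at first. All of those features can occur in a gain of function, as they do in C. elegans atf-7 P58S, whose product holds targets down.

1. Knock the gene down in the mutant as well as wild type, with empty-vector controls. In worms, feed L4 animals and score their progeny. This inexpensive step matters most, because reversion shows that the mutant product causes the defect.

2. Score the reporter and survival separately. With P58S, the reporter recovers while survival improves only partly, so survival alone understates the effect. If nothing changes, verify depletion, since failed RNAi gives the same result.

3. Obtain two independent nulls to guard against background effects. If knockdown restored the reporter, one option is to mutagenize the mutant and screen for restored expression. Budget roughly 20,000 haploid genomes, which may or may not deliver an intragenic suppressor.

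4. Compare missense homozygotes and missense/null animals with null homozygotes. Include wild type and each allele over wild type to check dominance. A simple loss should be no worse than the null.

5. Measure endogenous targets in nulls and wild type with and without the stimulus. For worm infection, one setup uses L4 animals for 4 hours at 25°C, with parallel E. coli plates. Lost induction reveals a positive role that resting samples can miss.

6. Combine the null with an upstream kinase null, because normal basal expression does not exclude repression. Restored basal expression in the double indicates repression. Confirm that adding back the wild-type factor reverses it.

7. Name the challenge in every survival record. The atf-7 null defect is clear on Pseudomonas aeruginosa, weak on Serratia marcescens and absent on Enterococcus faecalis or arsenite.

Enter gain of function when knockdown reverts the allele and it is worse than the null. Enter loss of function when verified knockdown does not revert it and it is no worse than the null. Otherwise, leave it unclassified.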